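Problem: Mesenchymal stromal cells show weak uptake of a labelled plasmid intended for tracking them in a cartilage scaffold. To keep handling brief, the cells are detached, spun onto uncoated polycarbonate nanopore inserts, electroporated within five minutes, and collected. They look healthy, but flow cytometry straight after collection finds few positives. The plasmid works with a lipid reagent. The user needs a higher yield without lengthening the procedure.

Most people would turn up the voltage or spin harder, assuming that the centrifuge has taken care of contact and only force is lacking. Neither addresses surface chemistry, which can dominate on this timescale. Cells probably have to grip the material quickly to close the gap around each pore.

Test alumina before either adjustment:

1. Have inserts coated by atomic layer deposition at 90 °C to a thickness of about 12 nm, starting from 200 nm pores and about 0.6% porosity.
2. Spin cells onto coated and uncoated inserts at 200g for one minute, then pulse them identically after your usual wait.
3. Compare labelled fractions immediately, and keep the better surface.
4. Replate equal numbers, including untreated and pulse-only controls, and assess expression and absolute counts after 48 hours. Viability stains overlook detached cells.

Alumina greatly improves rapid delivery in INS-1 cells, where PVP and, on thinner evidence, fibronectin are poor substitutes. Stromal cells may attach differently, so let step 3 establish the benefit for yours.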